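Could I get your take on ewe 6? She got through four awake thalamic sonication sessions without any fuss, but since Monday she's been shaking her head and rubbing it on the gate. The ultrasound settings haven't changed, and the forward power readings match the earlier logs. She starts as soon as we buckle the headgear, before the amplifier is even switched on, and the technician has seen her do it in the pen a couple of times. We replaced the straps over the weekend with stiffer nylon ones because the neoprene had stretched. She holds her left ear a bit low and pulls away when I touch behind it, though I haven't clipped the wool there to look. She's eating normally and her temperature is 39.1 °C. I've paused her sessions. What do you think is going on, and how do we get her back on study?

The new nylon strap has most likely rubbed a sore behind her left ear. The timing and tender spot fit, and reacting before the amplifier is on makes ultrasound an unlikely cause. An ear infection, mites or a grass seed come next. Her temperature is normal, but that doesn't exclude local infection.

1. Leave the headgear off and have your vet see her today. Clip behind the ear and compare sides, looking for abrasion, swelling, discharge or maggots, since wool can hide flystrike.
2. Have the ear flap and canal examined too, especially if the skin looks normal. A true head tilt, facial droop, circling or poor balance needs urgent attention.
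3. Clean any sore with dilute chlorhexidine, keeping it out of the canal, and ask the vet about meloxicam and fly protection. A superficial rub usually heals in one to two weeks.
4. Fit fresh neoprene or padded straps that clear the ear base, and check any other sheep that wore the nylon.
5. Once she's healed, comfortable without pain relief and cleared by the vet, reintroduce the headgear for a few minutes with feed, building to session length over several days.

Resume after two or three calm, unpowered sessions, and log the episode as your protocol requires. Recheck targeting first, because different straps can shift the transducer.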